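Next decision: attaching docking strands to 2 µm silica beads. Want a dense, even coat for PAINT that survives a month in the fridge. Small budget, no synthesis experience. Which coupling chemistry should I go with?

I'd buy streptavidin-coated silica and add biotinylated docking strands, which needs no synthesis and normally lasts a month refrigerated.

- I'll order HPLC-purified strands with biotin-TEG and a short spacer.
- I'll wash the beads, then rotate them for an hour with two to five times their capacity of oligo in Tris-EDTA with 1 M NaCl and 0.05% Tween 20, since silica settles quickly.
- After three washes, I'll store them at 4 °C in PBS with Tween and 0.02% azide, never frozen, and rinse before imaging to remove shed strands.

Carboxyl silica with amino-DNA and fresh EDC is better if I need heating or longer storage, but takes optimizing. DBCO-DNA on azide beads can give denser coats at higher cost. Either way, I'll start around 10 to 50 pM imager to limit overlapping blinks, going toward 500 pM if they're sparse. Streptavidin beads carrying hybridized docking strands can offer far fewer usable sites than their listed capacity. Direct attachment may differ, so I'll check density by counting binding events.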